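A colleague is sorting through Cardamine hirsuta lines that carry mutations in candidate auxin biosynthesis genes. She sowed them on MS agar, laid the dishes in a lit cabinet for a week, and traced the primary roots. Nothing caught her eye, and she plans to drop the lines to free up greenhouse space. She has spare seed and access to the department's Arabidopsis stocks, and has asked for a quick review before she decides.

Most people would begin as she did, with root lengths from an ordinary week of growth. Yet that test can miss even a known biosynthesis mutant. Arabidopsis wei8 (taa1) has nearly normal root length on flat, lit plates. Darkness followed by light shortens its roots measurably, but the large change comes when those plates also stand vertically. Gravitropism is then severely disturbed and meristems degenerate, damage usually associated with the wei8 tar2 double mutant.

She should keep the lines and repeat the experiment as follows.

1. Sow the candidates and their Cardamine parent in a row on replicate plates, together with Arabidopsis wild type and wei8. MS with 1% sucrose and about 1% agar is a reasonable start.
2. Chill for three days at 4°C and give two hours of light. Cardamine may need longer chilling, so check germination beforehand.
3. Stand the plates on edge at about 22°C for three dark days, then keep them on edge for four days of continuous light.
4. Photograph the roots before touching them. Measure length, and divide the downward distance from base to tip by that length. This vertical growth index is one for a root heading straight down.
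5. Examine propidium iodide-stained tips by confocal microscopy, recording meristem size and the fraction that have degenerated.
6. Verify that wild-type roots descend with orderly tips while wei8 roots wander and degenerate. Otherwise, try the controls under different orientations and schedules, and adopt whichever separates them best.
7. Compare each candidate with its own parent. Confirm abnormalities by rescue or by measuring auxin under the same conditions, since transport and signaling defects can look alike.

The orientation effect rests largely on one laboratory's pictures of one Arabidopsis mutant and may not transfer to Cardamine. Parallel flat plates will help her judge that. Her figures should state orientation and light history, and even normal roots would leave defects in leaves or flowers possible.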